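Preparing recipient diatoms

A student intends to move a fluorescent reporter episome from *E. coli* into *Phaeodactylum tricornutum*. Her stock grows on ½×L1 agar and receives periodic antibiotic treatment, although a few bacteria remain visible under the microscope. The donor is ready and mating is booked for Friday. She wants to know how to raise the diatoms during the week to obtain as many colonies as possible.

She should grow them for four days on ½×L1 agar containing 5% LB, at 18°C under lights. Mineral agar seems sufficient for an alga, but LB roughly doubles the harvest and also roughly doubles the exconjugants from an equal number of cells. Sparse resident bacteria are no reason to forgo these gains. On Friday, she should check microscopically for overgrowth and resuspend at 5 × 10⁸ cells/mL for mating. The evidence is limited to one strain, so she can confirm the benefit by mating equal cell numbers from both media.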